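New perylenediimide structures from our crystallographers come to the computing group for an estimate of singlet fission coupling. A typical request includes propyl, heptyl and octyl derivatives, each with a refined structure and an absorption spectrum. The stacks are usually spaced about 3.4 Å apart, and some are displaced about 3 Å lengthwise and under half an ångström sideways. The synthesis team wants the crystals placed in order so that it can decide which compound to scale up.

1. View each dimer before deleting any atoms. Look for side-chain hydrogens near the partner's π core, especially at long-axis slips of 2.7–3.2 Å with short-axis slips around 0.4 Å. Such chains can alter the coupling up to about twofold without appreciably affecting excitation energies.

2. Cut beyond the contacting atoms, leaving at least ethyl. This is the key modelling decision. Hydrogen and methyl both discard the contact, so matching results from them do not demonstrate convergence. The error varies in sign and can reverse a ranking. Use hydrogen only for energies, or for approximate couplings where chains stay clear.

3. Copy the chain orientation, slips and spacing from the crystal. An ethyl pointing elsewhere will not reproduce the contact.

4. Generate ground, excited singlet, triplet, cation and anion monomer wavefunctions, beginning with CASSCF(8,8). These supply the dimer configurations for nonorthogonal configuration interaction.

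5. Let both charge-transfer configurations mix with the singlet excitations, and separately with the triplet pair. They typically strengthen the coupling about tenfold.

6. Calculate V = [H_if − S_if(H_ii + H_ff)/2]/(1 − S_if²) from the Hamiltonian (H) and overlap (S) elements of the mixed initial and final states. Record both exciton combinations, as the dark one can couple much more strongly.

7. Repeat with the whole substituent for every packing with contacts, using the same affordable level for both models. Extend the cap if V differs, and save the accepted model for later work. This check is required because ethyl has seldom been validated and the contact mechanism is only inferred. Test branched and aryl groups individually.

8. Issue an order only where gaps are clearly larger than the outstanding truncation error. For rate requests, use V² exp(−ΔE/2kT), where ΔE is the dynamically correlated triplet-pair energy minus the corresponding singlet energy. Squaring turns a twofold coupling error into a fourfold rate error.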